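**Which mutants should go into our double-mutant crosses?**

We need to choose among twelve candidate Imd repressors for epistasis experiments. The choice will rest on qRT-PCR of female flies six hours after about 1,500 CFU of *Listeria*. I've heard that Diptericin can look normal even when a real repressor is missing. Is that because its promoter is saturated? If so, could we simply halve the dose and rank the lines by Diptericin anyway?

**Best answer**

The effect you heard about does occur. With that infection, loss of Pirk or Pickle increases *Attacin D* (*AttD*) beyond infected wild-type levels, but does not increase *DiptA* or *DiptB*. Ranking by Diptericin could exclude the very lines you want to cross.

Saturation is only one possible reason. These regulators might instead affect Diptericins mainly at other times, or only weakly. Halving the dose is therefore an unproven fix, and it takes you away from the conditions where *AttD* is known to work.

Keep your dose and rank on *AttD*, normalized to a reference gene and expressed relative to infected wild type. Measure both Diptericins from the same samples, and include unchallenged flies for each line. Not all labs get the same result, so check the assay with a *pirk* mutant run beside your candidates.

If no transcript distinguishes that control, postpone the selection and change the time, dose or transcript. If *AttD* does, retest the candidates with raised *AttD* over deficiencies, and use those that hold up for your crosses.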